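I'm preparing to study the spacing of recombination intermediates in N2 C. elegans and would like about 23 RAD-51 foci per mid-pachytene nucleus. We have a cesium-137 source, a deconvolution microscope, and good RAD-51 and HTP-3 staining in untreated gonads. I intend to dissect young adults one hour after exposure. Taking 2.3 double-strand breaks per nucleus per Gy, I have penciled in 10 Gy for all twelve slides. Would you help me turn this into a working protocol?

Change the dose first, because 10 Gy will probably give you only about 12 foci. The yield you used is inferred indirectly and predicts about three times as many induced foci as appear. A better guide is 0.7 added foci per Gy, with a total near 25 at 30 Gy. Nobody has settled whether fewer breaks form or some are repaired quickly or without RAD-51, so describe your measurements as foci throughout.

First, estimate the dose as (target − 5) / 0.7. Your target gives about 26 Gy. Don't extend this line far beyond 10 to 30 Gy.

Second, run a pilot before committing the slides. The line rests on one laboratory's work, and experience elsewhere is mixed. Expose worms 22 to 24 hours after L4 to 0, 10, 20, 30 and 45 Gy, and fix an hour later. Collect six or more gonads per dose across two biological replicates.

Third, keep to mid-pachytene. Including premeiotic or late pachytene nuclei will pull the mean down. Skip the intensely stained apoptotic nuclei where mid-pachytene ends.

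Fourth, acquire stacks at 0.2 micrometer intervals, deconvolve them, and count in three dimensions. Convert any continuous track to foci by dividing its length by the average single-focus diameter.

Fifth, interpolate the dose giving 23 foci and repeat it on independently grown worms. Calibrate afresh if you change the recovery time or imaging, or introduce a tag or a repair or chromatin mutation.

Finally, since spacing is your question, trace the HTP-3 axes and split each into thirds. Look for about 80% of foci in the outer two, where uniform placement would give 67%. That pattern should survive up to 30 Gy, so try to stay there or below. It is essentially gone at 60 Gy, and around 100 Gy the axes also lengthen by about a quarter.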